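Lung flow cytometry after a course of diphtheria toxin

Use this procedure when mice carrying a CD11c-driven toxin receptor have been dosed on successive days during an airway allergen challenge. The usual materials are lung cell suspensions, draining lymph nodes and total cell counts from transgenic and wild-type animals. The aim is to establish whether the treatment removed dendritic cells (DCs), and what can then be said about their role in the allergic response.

A broad gate reports the sum of populations that can move in opposite directions. In these lungs, CD64+ inflammatory DCs can climb far enough above control numbers to make up for all the conventional DCs lost. Expect little or no fall in MHCII+CD11c+ or CD11b+ totals, even when treatment works.

1. Use wild-type controls given the same allergen and toxin, because both treatments affect lung cell numbers.
2. Include XCR1, CD11b, Mgl2, CD64 and CD26 in the panel. Remove macrophages by marker combinations, since excluding everything CD64+ also removes the expanding DCs.
3. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then identify Mgl2+ cDC2s. Place boundaries using inflamed controls, because some inflammatory DCs stain weakly for Mgl2.
4. Judge success on cDC1s and Mgl2+ cDC2s, using depletion = 1 − (mean treated count / mean control count). This is the deciding step. Plot each subset's number and proportion beside the totals so that opposing shifts are visible.
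5. Sum the changes in all non-overlapping subsets, including unclassified cells, to account for the change in the parent gate. Inflammatory gains that offset conventional losses indicate masking.
6. Confirm that plasmacytoid DCs and alveolar macrophages fell along with cDC1s. Their persistence suggests real failure, whereas interstitial macrophages may be spared.
7. Report altered DC composition and fewer alveolar macrophages, since either could affect the response. Assess type 17 immunity through T cell IL-17, because toxin alone causes neutrophilia in Cd11c.DOG mice.
8. Assign functions with narrower tools, such as Mgl2-DTR, Bdca2-DTR or Batf3-deficient mice. Examine draining nodes too, as untargeted lung subsets may shrink when inflammation eases.

The evidence for masking is limited to one strain, lung model and time point. Do not assume it for single doses, uninflamed tissue or other drivers. Step 5 tests it in your own samples.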